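Mutating a catalytic aspartate is meant to show whether an intramembrane protease acts by cutting. But those aspartates can also help it hold and protect an uncut partner, so lost protection gets blamed on lost cleavage.

Similarly, an influenza polymerase mutant used to ask whether binding RNA caps slows nuclear movement also loses contact with host RNA polymerase II. That probably explains part of its extra speed. In both, I see two losses recorded as one.

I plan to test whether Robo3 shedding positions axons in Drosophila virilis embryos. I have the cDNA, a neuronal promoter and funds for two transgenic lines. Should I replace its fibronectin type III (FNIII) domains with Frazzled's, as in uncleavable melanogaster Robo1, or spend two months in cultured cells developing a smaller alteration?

The swap discards a large surface to stop one event, and whatever else uses that surface may fail too. Here I could lose a partner contact, as those mutants do, and blame misplaced axons on shedding.

Unlike them, my construct might not even lose its intended function. In cultured cells, melanogaster Robo3 with this swap is still cleaved, yet no longer detectably binds RPTP69d, which raises its surface level. For virilis I can only suspect the same, but I'll take the second route. I'll locate the cut using tags at both ends, make small changes there, and inject only a candidate that sheds less, binds Slit and RPTP69d, and still rises at the surface with RPTP69d.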